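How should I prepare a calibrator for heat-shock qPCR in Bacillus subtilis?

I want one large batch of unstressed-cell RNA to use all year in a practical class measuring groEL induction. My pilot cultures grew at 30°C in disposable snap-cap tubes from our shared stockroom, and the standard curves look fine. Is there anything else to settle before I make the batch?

Grow the calibrator and its starter in glass, and check the class's tubes against it. Use several tubes per lot at 30°C, matching fill, shaking and growth phase. Accept and record lots whose normalized groEL levels match glass within replicate scatter. In Rhodococcus equi, some plastic lots raise the temperature-controlled gene vapA dozens of times over in cool cultures. Anything similar would shrink your apparent induction, and standard curves would not reveal it. This is not an established bias for Bacillus or groEL, so treat it as a variable to test.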